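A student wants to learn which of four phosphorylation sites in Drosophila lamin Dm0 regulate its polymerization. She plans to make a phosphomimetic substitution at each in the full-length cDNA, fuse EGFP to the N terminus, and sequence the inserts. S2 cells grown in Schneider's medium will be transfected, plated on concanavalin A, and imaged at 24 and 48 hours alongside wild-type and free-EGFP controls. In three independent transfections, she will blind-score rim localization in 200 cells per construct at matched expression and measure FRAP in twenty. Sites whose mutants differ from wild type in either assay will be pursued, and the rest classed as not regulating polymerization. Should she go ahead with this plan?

I first ask what would put a mutant lamin at the nuclear rim. Full-length Dm0 carries a nuclear localization signal and a C-terminal CaaX motif, whose farnesylation anchors it to the inner nuclear membrane. S2 cells also have their own Dm0 lamina, with which the tagged protein can associate. A mutant that polymerizes poorly by itself could therefore still produce a convincing rim.

Some other worries seem minor. The N-terminal tag leaves CaaX processing intact, and the tagged wild type controls for EGFP. Overexpression can distort nuclei, but matching expression keeps the comparison fair. Concanavalin A spreads all the cells alike, and two time points allow for slow incorporation.

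Does FRAP rescue the design? It might catch a severe defect, because a protein held only by its lipid anchor should move faster than one in filaments. However, mutant subunits bound to endogenous lamin or other envelope proteins could remain nearly immobile despite weakened assembly. Wild-type lamin also exchanges so slowly that a moderate change could be invisible during an ordinary recording. Both readouts can thus be masked by the same interactions, and two normal results would not be independent reassurance. Knocking down endogenous Dm0 would help, but would leave the membrane anchor and other partners in place. Conversely, a positive result might reflect altered import or chromatin binding.

I would keep the imaging, with two changes. First, I would test all four mutants beside wild type as purified, bacterially expressed proteins, inducing assembly by lowering the salt and measuring sedimentation, so that neither a membrane anchor nor an existing lamina can hide a defect. Second, I would record negatives as having no detected effect, since an acidic residue may mimic phosphate poorly and sites may act together. I am fairly confident that the present rule risks discarding a real regulatory site.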